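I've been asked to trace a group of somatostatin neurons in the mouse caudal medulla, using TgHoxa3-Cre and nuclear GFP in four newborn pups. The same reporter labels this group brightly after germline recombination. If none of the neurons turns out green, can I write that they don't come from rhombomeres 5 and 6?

The obvious worry is a reporter that's silent in these neurons, but the germline result disposes of that.

What remains is that I'm treating a tool's nominal range as its real one. Members it never touches get counted as nonmembers. In freshly injured mouse hearts, an activation reporter misses most activated fibroblasts, probably by lagging, and they land among the negatives. My equivalents would be descendants of progenitors without Cre, and I'd place their birthplace in the wrong segment.

TgHoxa3-Cre does leave such progenitors: it misses caudal r6, whereas MafB-Cre covers all of r6. So I could write only "not from r5 or rostral r6, with caudal r6 untested". I'll add separate MafB-Cre and Egr2-Cre crosses and map all three at E11.5, using Egr2-Cre for the r5/r6 border. Label with MafB-Cre alone would suggest caudal r6, if I can exclude late Cre expression.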